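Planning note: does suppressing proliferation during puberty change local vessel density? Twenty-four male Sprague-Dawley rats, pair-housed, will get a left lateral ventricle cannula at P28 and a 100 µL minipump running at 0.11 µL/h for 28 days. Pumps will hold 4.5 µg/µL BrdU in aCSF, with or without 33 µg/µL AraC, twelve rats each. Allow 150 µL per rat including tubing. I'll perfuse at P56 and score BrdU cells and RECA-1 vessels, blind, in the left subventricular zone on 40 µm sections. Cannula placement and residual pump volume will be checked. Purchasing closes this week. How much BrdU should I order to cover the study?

Both groups receive BrdU, so I need 24 fills of 150 µL, which is 3.6 mL. At 4.5 µg/µL that comes to 16.2 mg. Before ordering, I should be sure nothing will force a different concentration or a second set of pumps.

Duration looks comfortable. At 0.11 µL/h, each pump delivers about 74 µL over 28 days, within its 100 µL reservoir, so there is no replacement fill to buy for. BrdU at 4.5 mg/mL is below its usual aqueous solubility of around 10 mg/mL, and the pump stays at body temperature. I see no reason to expect precipitation or to reformulate.

These rats will roughly triple in weight, which would steadily erode a fixed systemic dose. My roughly 12 µg a day goes directly into the ventricle, however, next to the zone I am scoring, and the brain grows far less than the body between P28 and P56. Scaling BrdU to body weight would be inappropriate. Skull growth could shift the cannula tip, but my placement check covers that, and residual volumes will flag a pump that failed.

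Could the labelling itself spoil the comparison? Prolonged BrdU can affect dividing cells, and the cannula will provoke some local vascular response, but both groups get the same exposure and surgery. AraC should reduce incorporation, which is the suppression I want to verify and no reason to give that group extra label. It may also act directly on dividing endothelium, so any vessel difference will reflect suppressed proliferation generally. That is the question I asked, and it leaves the quantity unchanged.

I will make up 5 mL in total, using 22.5 mg and leaving 1.4 mL for filtration and filling losses. I will order 50 mg of BrdU, or the smallest pack above that, which also lets me remake the entire batch once after purchasing closes. I am confident that is enough for all twenty-four rats.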